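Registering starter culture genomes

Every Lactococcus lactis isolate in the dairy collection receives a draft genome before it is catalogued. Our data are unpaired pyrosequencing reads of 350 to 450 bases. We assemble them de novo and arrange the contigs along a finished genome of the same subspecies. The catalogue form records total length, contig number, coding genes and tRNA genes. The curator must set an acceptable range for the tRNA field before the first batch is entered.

1. Run our tRNA predictor on the finished genome, so that annotation differences do not look like losses.
2. List all its tRNAs in rRNA operons and in repetitive tandem arrays about a read long or longer. These repeats break contigs, and ordering can discard the remaining fragments.
3. Calculate the expected count as the reference total minus every listed gene. Keep no representative copies, because entire loci tend to disappear. Both the full total and a total with duplicates removed would set the target too high.
4. Compare the list with actual contig breaks and adjust it, since a few genes survive.
5. Centre the range on the median of several trusted drafts processed identically, and record whether unplaced contigs were scanned. E. coli K-12 loses about half its tRNAs this way, but that fraction is not established for Lactococcus.
6. Align outliers to the reference. Shared losses at repeats are expected, whereas isolated genes missing from unique sequence need investigation.
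7. Assess depth by contig number. Repeating the same sequencing will not restore the tRNAs, because the reads remain too short.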